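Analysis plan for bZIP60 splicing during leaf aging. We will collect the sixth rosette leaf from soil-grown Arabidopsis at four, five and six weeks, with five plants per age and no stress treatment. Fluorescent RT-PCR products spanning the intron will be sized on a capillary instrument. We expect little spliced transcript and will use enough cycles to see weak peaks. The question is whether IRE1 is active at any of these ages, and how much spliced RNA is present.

We will subtract the spliced-size signal of genomic DNA replicates, amplified and run alongside the leaves at matched unspliced template input. PCR across the bZIP60 double hairpin can generate this peak without splicing, which water and no-RT controls cannot reveal. Detection will require exceeding the background mean by three standard deviations.

If our cycling saturates the unspliced signal, percentages would be inflated. We will then read copies from a spliced RNA standard curve, multiply by the cDNA dilution, divide by micrograms of RNA, and subtract the genomic background in those units.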